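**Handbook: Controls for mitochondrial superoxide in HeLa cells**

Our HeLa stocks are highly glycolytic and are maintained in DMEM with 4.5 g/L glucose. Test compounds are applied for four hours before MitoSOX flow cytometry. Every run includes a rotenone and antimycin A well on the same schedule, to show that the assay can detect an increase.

1. Rinse the control well twice with warm PBS. Leftover glucose can hold the signal near baseline, even at high inhibitor doses.
2. Give 0.5 µM rotenone and 100 µM antimycin A (also try 1–10 µM) for four hours in glucose-free DMEM with dialyzed serum. Inhibition plus starvation produces a strong shift that neither achieves separately.
3. Stain without glucose and gate on live cells, since starvation can kill.
4. On first use, run vehicle and inhibitors in both media, because experience varies between laboratories.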